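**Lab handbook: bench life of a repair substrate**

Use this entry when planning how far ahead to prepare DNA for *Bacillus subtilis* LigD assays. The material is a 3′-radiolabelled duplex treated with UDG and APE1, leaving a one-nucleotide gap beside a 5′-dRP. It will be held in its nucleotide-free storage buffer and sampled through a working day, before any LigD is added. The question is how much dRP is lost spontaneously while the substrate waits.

Run the time course in the storage buffer as it stands, with no added nucleotide. Nucleotide matters when measuring release by *B. subtilis* LigD, which gives a false negative on a UDG/APE1 gap unless Mn²⁺ and the templated nucleotide let it fill the gap. These tubes contain no polymerase, and the process being measured is chemical decay, so there is no filling to support.

1. **Prepare one batch in the normal way.** Use the buffer, DNA concentration and holding temperature that you use for real experiments, because the result should describe the substrate as you actually keep it.

2. **Take a sample immediately.** Some dRP may be lost during preparation, and this starting value separates that loss from loss during storage.

3. **Stabilise the sample at once with 100 mM fresh NaBH₄ on ice.** Reduction protects the remaining dRP, so that breakdown during handling and electrophoresis is not mistaken for decay in the tube.

4. **Withdraw further samples across the day and reduce each identically.** Record the times. Leave the parent stock unreduced, since reducing it would stop the process you want to follow.

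5. **Resolve the samples together by urea-PAGE.** Measure the dRP-bearing and dRP-free fragments in each lane. With no ligase present, full-length material is uncut DNA and stays out of the calculation.

6. **Calculate the fraction retaining dRP.** Divide the dRP-bearing signal by the sum of the two fragment signals. Taking a ratio within each lane corrects for unequal loading.

7. **Plot loss against time.** The fraction lost during storage is one minus the ratio of the retained fraction at that time to the retained fraction at the start. This shows how much usable substrate a given delay costs.

Schedule substrate preparation from this curve, measured in storage buffer alone.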